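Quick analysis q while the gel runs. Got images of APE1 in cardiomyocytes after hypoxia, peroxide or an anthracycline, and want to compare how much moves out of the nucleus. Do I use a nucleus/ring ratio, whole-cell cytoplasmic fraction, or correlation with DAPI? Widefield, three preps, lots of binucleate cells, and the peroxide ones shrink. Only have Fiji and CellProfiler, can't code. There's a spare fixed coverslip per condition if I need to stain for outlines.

I'd use whole-cell cytoplasmic fraction, so do stain the spare coverslips. Integrated intensity best answers how much has moved and is least affected by shrinkage. A nucleus/ring ratio shifts when cytoplasm thickens around the nucleus, and DAPI correlation also changes with cell shape.

Use a whole-cell stain such as HCS CellMask in a free channel, or phalloidin, whose striations also help you exclude fibroblasts. The spares need APE1 and DAPI too, since outlines must come from the cells you measure. Keep exposures identical and nuclei unsaturated.

If you have another channel, stain every spare for a soluble nuclear protein of similar size and measure it the same way, since one stress may move APE1 selectively while another releases proteins nonspecifically. Avoid histones and lamins, which can stay in leaky nuclei. Wherever both move, the shift isn't specific to APE1. Without this you can still compare amounts, but say that specificity is untested.

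In CellProfiler, correct uneven illumination and subtract background, which matters a lot over a large, dim cytoplasm. Find nuclei with IdentifyPrimaryObjects, then merge binucleate pairs by distance with SplitOrMergeObjects. Grow cells from these with IdentifySecondaryObjects, using propagation on the outline stain. Expand nuclei by two or three pixels to contain widefield blur, and make the cytoplasm with IdentifyTertiaryObjects. Run MeasureObjectIntensity and MeasureObjectSizeShape, export, and divide cytoplasmic by whole-cell integrated intensity in a spreadsheet. Check overlays for each treatment. If pairing is unreliable, drawing 30 to 50 cells per condition in Fiji, with APE1 hidden, is perfectly respectable.

One spare per condition won't cover three preps, so try segmenting the existing images on faint cytoplasmic APE1 or autofluorescence, and use the spares to check that those outlines are accurate, particularly in controls. If they aren't, use nucleus/ring across all three preps, with a small gap outside the nucleus, and confirm it against the fraction on the spares. Be cautious about ranking peroxide on the ring alone.

Take a median per prep and condition and compare them matched by prep, so n is three. Plot cell area and total APE1 too, since losing nuclear protein raises the fraction without anything moving. Score cells with condensed nuclei separately, as they may simply be leaking. Also check an anthracycline-treated sample without antibodies when you can: doxorubicin and its relatives fluoresce in nuclei and can contaminate green and red channels.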